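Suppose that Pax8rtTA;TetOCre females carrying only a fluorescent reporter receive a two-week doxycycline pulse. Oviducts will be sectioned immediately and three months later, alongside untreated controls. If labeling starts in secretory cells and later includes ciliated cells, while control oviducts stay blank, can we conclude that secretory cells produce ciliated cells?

The inference treats an uninduced enzyme as idle, although disabled components often keep some function. A proteasome docking tail shortened by one residue can still seem to hold, possibly through its remaining contacts. Indeed, this driver recombines in thymic epithelium without doxycycline. Combined with RB family inactivation, that causes fatal overgrowth, making untreated thymus essential when validating such cancer models.

To mislead us here, however, stray recombination would have to mark oviduct cells or harm the animals. Thymic epithelium does not supply the oviduct, and a reporter does not drive growth. The thymus may well be labeled without affecting the answer. Given the blank control oviducts, accept the usual reading that labeled secretory cells produced ciliated descendants.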